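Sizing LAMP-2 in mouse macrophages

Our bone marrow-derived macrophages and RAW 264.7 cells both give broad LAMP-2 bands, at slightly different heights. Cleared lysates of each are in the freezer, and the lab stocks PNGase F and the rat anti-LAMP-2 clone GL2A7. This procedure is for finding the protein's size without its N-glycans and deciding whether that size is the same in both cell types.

1. Obtain an antibody validated on deglycosylated mouse LAMP-2. Expect our GL2A7 to give a blank lane after PNGase F, because it can stop recognizing the digested protein. An antibody to the cytoplasmic tail is a good candidate, since the tail carries no glycans. Check which isoform it detects.

2. Calculate where to look. Multiply the mature residue count by 0.11 kDa and allow extra for O-glycans, which survive the enzyme. A band starting around 100-110 kDa should land at roughly 40-50 kDa.

3. Prepare a digest and an enzyme-free mock from each lysate. Give them the same denaturation and incubation, so that damage from handling shows up in both.

4. Blot the pairs with the validated antibody and, separately, with GL2A7. Evidence for the signal loss is limited and labs differ in what they see, so record whether it happens here. Do not assume other clones share it.

5. Probe the same reactions with C54H11 for LAMP-1 or E2Z5F for LIMP-2. Both have detected their digested mouse targets, so a strong, lowered band shows that the enzyme acted and protein transferred.

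6. Read any empty lane against these controls. A normal mock and a shifted control point to a lost epitope, which the independent LAMP-2 antibody should confirm. An empty mock suggests proteolysis or mishandling. Absence of signal never establishes complete digestion or the amount of protein.

7. Compare the cell types using visible bands only. Bands that start apart and meet after digestion indicate different N-glycosylation.

8. If no second antibody is available, consider Endo H, which is not reported to abolish GL2A7 staining. It removes high-mannose and hybrid glycans, so a bigger drop suggests less Golgi processing. Complex glycans stay attached, which leaves the core size of mature LAMP-2 unanswered.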